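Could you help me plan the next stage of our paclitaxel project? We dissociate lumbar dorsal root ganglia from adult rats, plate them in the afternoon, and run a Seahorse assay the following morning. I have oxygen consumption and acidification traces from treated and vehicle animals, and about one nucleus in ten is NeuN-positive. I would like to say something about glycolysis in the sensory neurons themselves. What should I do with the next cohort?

Hold off on purification, which risks losing large neurons. Despite their numbers, non-neuronal cells probably contribute little to either acidification or respiration here. Evidence is limited, so check both groups.

Shortly after plating on uncoated plastic, wash sister wells repeatedly with medium to remove the weakly attached neurons. Assay them beside mixed wells next morning, then stain to confirm that plenty of non-neuronal cells remained. For each readout, divide the background-corrected washed rate by the mixed rate, and multiply by the mixed-to-washed ratio of non-neuronal counts. If that share cannot explain your effect, keep your preparation.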